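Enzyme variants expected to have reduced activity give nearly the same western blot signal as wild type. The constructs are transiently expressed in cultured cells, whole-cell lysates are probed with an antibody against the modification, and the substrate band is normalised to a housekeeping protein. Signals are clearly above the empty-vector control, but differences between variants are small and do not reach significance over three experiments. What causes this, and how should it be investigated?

The likeliest cause is that overexpression pushes the reaction to a plateau. With excess enzyme acting for a day or two, even a variant with a small fraction of normal activity can modify most of the available substrate. A saturated blot gives the same picture and is quicker to exclude, so I would work in this order:

- Check detection using existing lysates. Run twofold dilutions of the wild-type sample, from about 20 µg down to 1 µg, and compare variants at a load where both the modification and reference signals are linear. Housekeeping bands often saturate first.
- Limit enzyme dose and time. Try 1, 1/3, 1/10 and 1/30 of the usual plasmid amount, keeping total DNA constant with empty vector, and harvest at about 8, 16 and 24 h. Pilot this with wild type and one variant, then compare the panel where wild type gives half its maximum signal or less.
- Measure enzyme expression. Blot for its tag, since higher expression can mask lower activity. Plotting modification against enzyme level across the titration is more informative than dividing one by the other.
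- Normalise to total substrate. A housekeeping protein does not correct for substrate abundance or transfection efficiency. Use a total protein stain to check loading.
- Consider what the antibody recognises. If the modification forms chains or occupies several sites, different products may give similar signals. A second antibody or mass spectrometry can resolve this.

Include a catalytically dead variant, which should resemble empty vector. If it also raises the signal, suspect an indirect effect through an endogenous enzyme.

Three noisy experiments cannot establish equal activity. Run each replicate's full panel on one blot, analyse log-transformed signals with experiment as a blocking factor, and report confidence intervals.

If the variants still match wild type under limiting conditions, measure initial rates with purified enzyme at several substrate concentrations. The mutations may have little effect, or affect a step that is not limiting in cells.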